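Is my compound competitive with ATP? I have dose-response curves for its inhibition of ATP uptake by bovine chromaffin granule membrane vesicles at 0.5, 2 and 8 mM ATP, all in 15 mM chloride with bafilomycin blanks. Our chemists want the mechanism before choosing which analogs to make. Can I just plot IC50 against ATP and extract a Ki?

That plot could mistake changing chloride regulation for competition. Optimal chloride increases with ATP, so 15 mM inhibits at your lowest concentration while probably suiting your highest. A healthy membrane potential does not exclude this inhibition.

Titrate chloride from 0 to 100 mM at each ATP level, with and without compound, then repeat the blank-subtracted dose responses at the control peaks. Avoid sulfate, phosphate and phosphoenolpyruvate, which are inhibitors themselves. If potency depends on chloride, report it conditionally. Because the shift's cause is unknown, even retuned curves cannot prove a binding site.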